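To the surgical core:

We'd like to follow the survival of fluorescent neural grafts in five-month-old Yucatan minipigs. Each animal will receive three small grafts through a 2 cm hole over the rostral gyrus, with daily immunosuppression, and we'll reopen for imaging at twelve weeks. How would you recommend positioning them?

Reply:

Your survival estimate depends on an opening showing the same tissue months apart. When the accessible sample changes, that change is easily read as biology. A gum bacterium can appear to evolve simply because ancient and modern dental plaque supply different proportions of two lookalike species.

Here, skull growth alters which cortex is accessible, and a covered graft would be recorded as rejected. In young Yucatans, remodeling conceals the lateral side within 1–3.5 months, leaving the medial side visible.

We recommend a front-to-back line in the medial half, clear of the sagittal sinus and its veins. If your target is fixed, we'll position the hole so that it lies medially within it. We'll also map the vessels, and extend the hole laterally to find any missing graft before you declare it lost.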